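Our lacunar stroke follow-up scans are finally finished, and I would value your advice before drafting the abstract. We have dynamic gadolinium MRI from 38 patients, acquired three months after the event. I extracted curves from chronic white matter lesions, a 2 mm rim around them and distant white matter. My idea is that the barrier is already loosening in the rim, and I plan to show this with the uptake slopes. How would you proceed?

I would first tabulate plasma volume (vp), the Patlak intercept, by region. Groups disagree about whether rims and lesions have more or less, so check yours.

Next, model slope against region with patient as the repeated-measures unit, once including vp and once omitting it. Give both rim contrasts, their confidence intervals and the vp effect. Extra vessel surface alone can steepen a slope.

If the rim excess remains, say it suggests loosening. If it disappears, avoid claiming an intact barrier. Fewer, wider vessels have less surface for their volume, so adjustment can erase real permeability differences.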